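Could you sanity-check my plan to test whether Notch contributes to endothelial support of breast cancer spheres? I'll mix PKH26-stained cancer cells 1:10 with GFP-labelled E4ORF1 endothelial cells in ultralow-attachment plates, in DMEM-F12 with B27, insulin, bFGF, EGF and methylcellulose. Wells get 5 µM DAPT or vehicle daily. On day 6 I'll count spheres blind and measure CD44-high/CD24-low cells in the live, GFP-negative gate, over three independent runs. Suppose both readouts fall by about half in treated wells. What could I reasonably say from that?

DAPT reaches both cell types, so one possibility is that it simply kills the supporting endothelium. Halving the readouts that way would probably require substantial loss from a tenfold excess. E4ORF1 sustains Akt survival signalling without serum, the medium supplies bFGF and insulin, and 5 µM DAPT is ordinarily tolerated by endothelial cells. Such loss is unlikely, and live GFP-positive counts from the planned cytometry would reveal it.

The dye, methylcellulose, plate surface, daily solvent and dissociation are shared by both arms. A treatment-specific concern is that CD44 is itself a gamma-secretase substrate. However, that cleavage follows shedding of the ectodomain that the antibody recognises, so blocking it should not directly halve surface staining.

The remaining issue is attribution. Notch is the likeliest relevant target of DAPT, but cancer cells can also signal through Notch to one another, and this could account for an appreciable share of the fall. That limits claims about where the signal originates while leaving the effect in co-culture intact.

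The reasonable conclusion is that gamma-secretase activity, most likely through Notch, contributes to sphere formation and the CD44-high/CD24-low population in these endothelial co-cultures. This is consistent with a role for Notch in endothelial support. The stronger claim that endothelium supplies the signal would need cancer cells alone with and without DAPT, or knockdown of an endothelial ligand such as Jagged1.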